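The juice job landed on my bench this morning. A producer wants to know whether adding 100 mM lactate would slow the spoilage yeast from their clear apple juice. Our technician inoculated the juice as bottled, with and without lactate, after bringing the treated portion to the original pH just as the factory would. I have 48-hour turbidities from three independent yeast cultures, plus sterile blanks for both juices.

Could the assay be flattering the lactate? That can happen when a strong laboratory buffer, harmless by itself, amplifies an acid's effect, and it would call for a series of buffer strengths. But nobody added buffer here. These tubes contain exactly what would be sold, so the ordinary comparison stands. I'll subtract the matching blanks, divide treated by untreated turbidity for each culture, and report the three ratios with their mean and spread. My conclusion will cover this yeast in this juice at 48 hours.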